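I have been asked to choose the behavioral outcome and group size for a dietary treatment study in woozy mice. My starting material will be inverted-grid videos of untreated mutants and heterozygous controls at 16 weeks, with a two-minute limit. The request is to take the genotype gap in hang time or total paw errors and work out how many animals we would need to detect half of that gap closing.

I need to get the videos rescored before calculating anything, with hindlimb releases removed from the errors. Healthy controls release about twenty times as often as these mutants, so an error total containing releases would define recovery in the wrong direction. Hang time offers little gap to close, because both genotypes last most of the trial.

I will ask a blinded colleague to count releases, where the hindpaws come away and the forepaws hold, separately from missed grasps and lost grips ending in a fall. We also need pause counts and total immobile time. I will try a 1 s minimum on coded pilot clips, since typical pauses fall just short of 3 s. If hanging times differ, I will divide the scores by them.

Immobile time separates the genotypes in either sex, while releases are established only with sexes pooled and may partly reflect exploration. I will therefore base the sample size on half the gap in immobile time and its variability. I will report latency and cutoff counts alongside it, and provisionally count increased releases as improvement.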